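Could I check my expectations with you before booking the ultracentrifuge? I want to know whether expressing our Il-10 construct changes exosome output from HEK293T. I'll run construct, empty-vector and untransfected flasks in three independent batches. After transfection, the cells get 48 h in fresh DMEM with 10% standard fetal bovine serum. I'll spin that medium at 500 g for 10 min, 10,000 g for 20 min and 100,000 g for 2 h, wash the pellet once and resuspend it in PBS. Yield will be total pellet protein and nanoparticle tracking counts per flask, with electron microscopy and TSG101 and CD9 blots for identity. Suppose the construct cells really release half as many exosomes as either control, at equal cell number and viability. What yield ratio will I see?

At first sight you should see 0.5, since cell numbers match and every flask gets the same spins. That assumes nearly everything in the pellet came from your cells, though, and you're collecting in 10% standard FBS. Serum brings bovine vesicles, protein aggregates and lipoproteins. The wash will remove much of the soluble protein, but most of what pelleted the first time will pellet again, and neither a protein assay nor ordinary particle tracking can tell where it came from.

Does it cancel because every flask has the same serum? It would in a difference, but it stays in a ratio. If control cells contribute E and the medium contributes B, you measure (0.5E + B)/(E + B). With background equal to the control output, that gives 0.75, and with four times as much it gives 0.9. To read 0.55 or lower, you would need background to be only about a tenth of the control pellet.

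That seems unlikely here. Each 10 ml of medium contains 1 ml of serum, with roughly 30 to 40 mg of protein. Recovering just 0.01% would add 3 to 4 μg, and the cells' own vesicles from that volume may amount to only a few micrograms. Your identity checks won't resolve this, because bovine vesicles look the same by electron microscopy and can carry CD9 and TSG101 that antibodies may recognise.

I'd rinse the cells and collect in serum-free or vesicle-depleted medium, rechecking viability. Depletion is incomplete, so also process cell-free medium with each batch and subtract that blank. A human-specific CD9 or CD63 assay would give you a useful second measure.

As planned, expect a ratio between 0.5 and 1, quite possibly close enough to 1 for three batches to miss a real halving. Change the collection medium before you book.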